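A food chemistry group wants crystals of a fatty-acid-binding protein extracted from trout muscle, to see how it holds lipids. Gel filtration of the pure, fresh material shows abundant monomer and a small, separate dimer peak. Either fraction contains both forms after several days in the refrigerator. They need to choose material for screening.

Interconverting species give separate peaks only when exchange is slower than the separation. It follows that early proportions need not be final, and dimer may predominate after several days. It also follows that isolated pools differ temporarily, so one alone might crystallize, and only when fresh. Therefore, store some concentrated protein at 4 °C, measuring dimer area over combined area daily for at least three days. At the plateau, or sooner if aggregate appears, separate again and screen both immediately without merging them. Experience is too limited to predict which will work.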